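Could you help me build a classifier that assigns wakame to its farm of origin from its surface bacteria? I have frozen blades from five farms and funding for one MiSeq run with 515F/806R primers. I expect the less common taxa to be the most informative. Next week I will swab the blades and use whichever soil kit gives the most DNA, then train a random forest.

Your classifier needs bacterial depth, which swabbing sacrifices by spilling host chloroplast DNA. Bead-beating kits can worsen that loss. Instead, give thawed tissue two hours at 180 rpm and 25 °C in sterile phosphate-buffered saline plus 1% detergent–enzyme cleaner (BFR Peroxyvir). Spin out fragments (300 × g, 15 minutes), then harvest cells from the liquid (10,000 × g, 10 minutes, 4 °C). Wakame is an alginate-rich kelp, so favour inhibitor removal over yield and try QIAamp Fast DNA Stool. Few species have been tested, so check chloroplast fractions on triplicates before committing your run.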